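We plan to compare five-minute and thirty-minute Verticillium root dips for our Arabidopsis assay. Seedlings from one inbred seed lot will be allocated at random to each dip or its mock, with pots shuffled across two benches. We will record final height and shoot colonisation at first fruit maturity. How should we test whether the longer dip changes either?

Most people would worry about bench effects, but shuffling the pots covers that.

You are comparing groups on scores that can also follow a background trait, which misleads when one group starts with more of it. In fluorescence binding assays, for instance, leftover DNA and RNA mimic binding, probably by thickening the sample. Among Arabidopsis families, the background trait is development time. Slow families tend to be more stunted yet less colonised, which probably explains why retained height and colonisation can correlate at about +0.3 despite having separate loci.

That route needs inherited differences in pace between the groups, and yours are random samples of one genotype. Any change of pace caused by the dip belongs to the effect you want.

Use the ordinary analysis. Divide each group's mean height by its mock mean, compare those ratios and the percentages of shoot tips yielding fungus, and give confidence intervals, with no adjustment for maturity.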